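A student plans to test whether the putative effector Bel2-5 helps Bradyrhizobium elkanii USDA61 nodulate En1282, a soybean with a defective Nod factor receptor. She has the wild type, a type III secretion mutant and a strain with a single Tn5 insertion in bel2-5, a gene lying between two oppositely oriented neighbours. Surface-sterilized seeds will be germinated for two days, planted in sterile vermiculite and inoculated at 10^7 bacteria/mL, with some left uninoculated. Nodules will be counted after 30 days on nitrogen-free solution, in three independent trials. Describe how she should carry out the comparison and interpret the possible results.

Let's start with what a nodule count responds to. En1282 cannot perceive Nod factors normally, so nodules report a bypass, which USDA61 can supply through type III secretion. We grow and dilute all three strains alike, confirm viable counts, water pots separately and count true nodules per plant at day 30. We expect nodules with the wild type and essentially none with the secretion mutant or uninoculated plants. If Bel2-5 contributes nothing, its mutant should match the wild type.

Could we lose nodules for another reason? Tn5 can silence downstream genes, but that requires a shared transcript. Both neighbours point the opposite way, so there is no evident operon to interrupt, and polarity is unlikely. A generally unfit mutant could also nodulate poorly. That is unlikely for one insertion in an effector gene, and we can check it on the parental soybean, Enrei, where Nod factor signalling works. Stray rhizobia are little threat, because ordinary strains cannot nodulate En1282.

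So we run the comparison as planned. If the bel2-5 mutant forms far fewer nodules than the wild type, we conclude that Bel2-5 promotes this nodulation. Counts as low as the secretion mutant's suggest that it is essential, while intermediate counts suggest that other effectors contribute. Wild-type counts mean that it is dispensable or redundant, and higher counts suggest that it hinders nodulation. Restoring the gene would confirm any effect. If the wild type fails or the negative controls nodulate substantially, we cannot interpret that trial.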